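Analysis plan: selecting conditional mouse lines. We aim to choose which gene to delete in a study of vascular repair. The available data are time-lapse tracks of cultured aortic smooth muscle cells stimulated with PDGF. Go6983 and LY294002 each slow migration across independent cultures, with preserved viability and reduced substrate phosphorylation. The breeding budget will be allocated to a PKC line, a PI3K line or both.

Selection will wait for target confirmation. Both compounds reportedly affect L-type calcium channels, so one shared effect could explain both hits while passing every existing control. We will test an unrelated PKC inhibitor and replenished wortmannin at up to 1 µM, verifying sustained kinase suppression. We will also titrate nifedipine and diltiazem, and apply pathway activators alone to assess sufficiency. A kinase qualifies for breeding only if independent perturbations slow migration. If verified inhibition spares migration, its original hit will be classed as probably off-target. Channel involvement will remain provisional pending knockdown and calcium entry measurements.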